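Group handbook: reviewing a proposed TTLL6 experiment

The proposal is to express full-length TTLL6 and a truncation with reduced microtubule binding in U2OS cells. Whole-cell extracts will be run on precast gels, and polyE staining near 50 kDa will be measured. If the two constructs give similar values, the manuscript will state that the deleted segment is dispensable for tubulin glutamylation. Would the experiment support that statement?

The claim concerns tubulin, but polyE recognises polyglutamate chains on other proteins too, and these samples are whole extracts. Similar totals would not be enough. In HEK293T cells overexpressing TTLL11, an unidentified band between α- and β-tubulin persists with the binding mutants I594W and R601E while tubulin modification drops markedly. That pattern may not extend to TTLL6 or U2OS cells, so check for it as follows.

1. Include empty vector and catalytically inactive TTLL6, and match enzyme expression. This establishes background and makes the constructs comparable.
2. Choose a gel that separates the subunits well, such as a 10% low-bis gel at pH 9. A merged band can conceal an additional species.
3. Identify α and β with separate antibodies, because band order alone can mislead.
4. Measure any intervening polyE band by itself and omit it from the tubulin score. Including it could disguise a defect in the truncation.
5. Compare the normalised α and β signals. Call the segment dispensable in this assay only if those signals hold up without it.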